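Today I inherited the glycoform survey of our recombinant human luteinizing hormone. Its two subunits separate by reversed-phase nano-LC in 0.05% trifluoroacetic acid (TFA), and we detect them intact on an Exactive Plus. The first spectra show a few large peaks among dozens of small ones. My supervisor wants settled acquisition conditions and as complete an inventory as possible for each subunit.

Some of those small peaks are probably TFA adducts, which borrow signal from real glycoforms. In-source collision-induced dissociation (CID) sounds sufficient for something noncovalent, yet its full 100 V may achieve nothing here. All Ion Fragmentation (AIF) uses the gas-filled collision cell, so its numbers are not comparable, and its lowest setting can bring adducts from about a third to a few percent.

First I need a baseline. I will pick strong, medium and weak glycoforms and add up the three tallest isotope peaks in each of their three best charge states. I will do likewise for satellites n × 113.993/z higher, where n runs from 1 to 3 and z is charge. Triplicates will give me unadducted intensity and the adducted-to-unadducted ratio.

Next comes the main change, AIF at 10 eV. If the separation depends on TFA, that may be enough.

Otherwise I will keep AIF and substitute 0.05% difluoroacetic acid (DFA) outright, which should leave hardly any adducts. Halving TFA would improve signal without clearing them, and mixing the acids would still supply TFA. With DFA, I must use offsets of n × 96.002/z and choose charge states afresh, since they rise by about one. I expect earlier elution and perhaps subunit overlap. Going to 0.1% may recover separation at the expense of faint glycoforms.

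The winning condition will give the most glycoforms with clean, non-overlapping isotope patterns above 10,000 in every replicate.

Then I will look for damage by comparing sialic acid loss, 291.095 Da, with and without AIF. A steady charge distribution would only reassure me indirectly.

These expectations rest on little evidence, and in-source CID does work elsewhere, so I will toggle it while holding the column, spray voltage and capillary temperature fixed. My inventory will label compositions as proposed, because intact masses cannot prove them.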